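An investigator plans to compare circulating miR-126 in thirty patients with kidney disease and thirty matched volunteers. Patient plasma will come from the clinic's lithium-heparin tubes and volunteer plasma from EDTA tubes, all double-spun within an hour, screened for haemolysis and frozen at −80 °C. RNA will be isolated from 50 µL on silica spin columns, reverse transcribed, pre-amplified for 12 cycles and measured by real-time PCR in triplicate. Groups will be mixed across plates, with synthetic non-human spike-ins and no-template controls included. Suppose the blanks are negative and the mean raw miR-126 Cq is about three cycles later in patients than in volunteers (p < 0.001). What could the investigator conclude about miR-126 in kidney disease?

Three cycles would ordinarily suggest about eightfold less miR-126, provided both groups amplify equally well. Here, anticoagulant is completely confounded with disease. Heparin is a polyanion that can co-purify with RNA on silica and inhibits both reverse transcriptase and polymerase. Delays of several cycles are entirely plausible, so it could produce the whole difference. Pre-amplification carries the initial deficit forward, while negative blanks, haemolysis screening and mixed plates cannot reveal it.

The spike-ins can reveal it, and will probably also appear late in patient samples. However, inhibition varies between assays, so normalising to them would not reliably recover the true difference. Tube type can also alter the release of platelet miR-126, although prompt double spinning makes this the smaller concern.

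The investigator could conclude nothing yet about miR-126 in kidney disease. Heparin inhibition is the likeliest source of much or all of the delay, though a real change could lie beneath it. Both groups should be collected in EDTA. If existing samples must be used, RNA from both groups should be treated with heparinase before reverse transcription, with spike-in Cq values shown to converge and the method checked on paired heparin and EDTA samples from the same donors.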